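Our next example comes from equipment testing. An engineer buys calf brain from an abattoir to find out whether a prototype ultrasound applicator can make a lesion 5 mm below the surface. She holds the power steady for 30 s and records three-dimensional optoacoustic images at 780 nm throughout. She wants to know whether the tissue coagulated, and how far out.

Tell her to watch for a signal that drops before the power does. Coagulation adds scattering, probably shading the center, so ranking voxels by brightness can miss the most damaged tissue. She should average baseline-normalized traces in concentric ellipsoidal shells and fit A(1 − exp(−t/τ)) over the exposure alone. A clear rise that breaks off, with R² under a provisional 0.95, marks a lesioned shell, and the outermost one contains the edge. Not every laboratory sees this pattern, so she, and you, should verify it by sectioning the tissue.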